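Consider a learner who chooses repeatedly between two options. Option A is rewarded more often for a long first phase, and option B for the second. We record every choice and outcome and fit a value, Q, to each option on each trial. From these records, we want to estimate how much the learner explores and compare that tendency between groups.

Each trial leaves two memories. The reward r updates the chosen option's value: Q ← Q + α(r − Q). The act of choosing updates a habit trace for both options, starting from zero: H ← H + η(c − H), with c equal to 1 if chosen and 0 otherwise. Taking differences as A minus B gives

P(A) = logistic(βΔQ + κΔH).

Late in the first phase, both differences are positive, so lower-value choices mainly reflect randomness. After reversal, ΔQ soon turns negative, but a small η keeps ΔH positive for dozens of trials. The expected lower-value choice rate is now P(A), which can rise through either smaller β (more randomness) or larger κ (stronger habit). Selecting trials after the values cross retains exactly this ambiguity.

It follows that we should fit both phases together, estimating α, η, β and κ, and cross-validate hierarchical models allowing group differences in β, κ or α.

Separation is not guaranteed. Simulate habit-only and randomness-only differences on the actual schedule. If the analysis confuses them, report a lower-value choice rate with both explanations.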